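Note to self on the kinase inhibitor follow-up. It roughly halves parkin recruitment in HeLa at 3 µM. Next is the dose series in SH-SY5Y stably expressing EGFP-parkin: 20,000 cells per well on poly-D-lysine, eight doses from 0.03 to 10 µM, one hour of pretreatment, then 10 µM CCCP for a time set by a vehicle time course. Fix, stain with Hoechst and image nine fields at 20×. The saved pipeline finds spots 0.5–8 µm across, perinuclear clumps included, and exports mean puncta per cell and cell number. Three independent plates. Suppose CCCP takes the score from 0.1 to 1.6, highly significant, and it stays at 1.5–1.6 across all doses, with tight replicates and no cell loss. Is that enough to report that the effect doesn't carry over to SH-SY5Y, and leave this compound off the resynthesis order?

A flat curve with tight replicates is persuasive only if the score would fall when recruitment halves. The doses bracket the active HeLa concentration, and stable cell numbers argue against losing the affected cells. Poly-D-lysine and Hoechst are common to all wells and give us no evident way to erase a dose response.

CCCP needs more thought. Besides bringing parkin onto mitochondria, it leads the coated mitochondria to gather into a few perinuclear clumps. Our pipeline accepts anything up to 8 µm as one spot, which is much of the cytoplasm's width in a small SH-SY5Y cell. A mean of only 1.6 fits responding cells having one or two clumps, although it could also reflect a minority of cells with many spots.

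Now let's halve the parkin on each clump. It gets dimmer, but as long as it clears the threshold, it still counts as one. Weaker recruitment could even leave mitochondria less clustered and raise the count in some cells, offsetting others that stop responding. The significant rise from 0.1 shows that we can distinguish no recruitment from full recruitment, but neither that nor the tight replicates shows that we could see half. The compound may really be inactive here, yet there is a substantial risk that an active one would give these same numbers.

So I'm confident this isn't enough to report a failure to carry over, and we should keep the compound on the order for now. We should rescore the existing images for the fraction of each cell's background-subtracted EGFP signal that lies in spots, clumps included. We should also apply that measure to the vehicle time course, to confirm that it resolves partial recruitment and that we fixed before a plateau could hide a delay. If it passes and the dose series is still flat, we can drop the compound.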